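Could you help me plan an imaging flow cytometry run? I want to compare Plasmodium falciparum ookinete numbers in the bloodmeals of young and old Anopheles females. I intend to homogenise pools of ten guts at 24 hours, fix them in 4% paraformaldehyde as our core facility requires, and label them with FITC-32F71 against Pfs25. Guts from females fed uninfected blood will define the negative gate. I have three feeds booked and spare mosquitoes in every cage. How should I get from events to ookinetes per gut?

A fluorescent event is recorded when enough antibody binds a parasite to lift it above your gate, so your count depends on the epitope surviving preparation. Clone 32F71 apparently does not recognise paraformaldehyde-fixed ookinetes, and a cytometer cannot recover that signal. Both age groups could appear parasite-free while your negative control looked perfect. Fixation probably alters a conformation-dependent epitope, but that is unproven and the evidence is limited. Settle this before using your feeds.

1. Take homogenate in which a Giemsa smear shows ookinetes and divide it into three portions. Treat uninfected homogenate identically.

2. Leave one portion unfixed. Give the second the facility's exact fixation. Air-dry the third on coated slides and fix it in ice-cold acetone for two minutes.

3. Stain all three with FITC-32F71, starting with 30 minutes at room temperature and titrating the antibody. Wash and examine them by microscopy, keeping unfixed material within containment.

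4. If ookinetes stain in the unfixed and acetone portions but not after paraformaldehyde, drop that combination. Do not assume that a shorter fixation is safe. If nothing stains, check the antibody and microscope first.

5. Use acetone-fixed smears as your default assay. Spot a measured volume and count the entire spot. Ookinetes per gut equal the count multiplied by total homogenate volume, divided by spotted volume and by the number of guts. Compare ages within each feed.

6. If you need the cytometer, test another Pfs25 antibody or staining before fixation. Either must agree with smear counts from the same infected material before you rely on it.

7. Keep mosquitoes from every cage for day 10 oocyst counts. Plentiful oocysts after a blank early reading mean that detection failed.

Homogenates lose all positional information. If you later want to locate invading ookinetes, use Giemsa-stained serial sections of guts collected at 28–32 hours.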